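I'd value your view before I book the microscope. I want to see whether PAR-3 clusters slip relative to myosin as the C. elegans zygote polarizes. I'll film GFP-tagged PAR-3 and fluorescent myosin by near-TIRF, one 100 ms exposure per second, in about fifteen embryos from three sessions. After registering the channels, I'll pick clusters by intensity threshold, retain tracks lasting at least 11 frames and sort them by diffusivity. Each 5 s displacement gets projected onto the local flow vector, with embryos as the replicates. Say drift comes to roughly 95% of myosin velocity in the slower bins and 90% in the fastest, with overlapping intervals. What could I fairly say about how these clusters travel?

I'll follow a cluster from the cortex to the final ratio. First it has to cross the intensity threshold, and then it has to stay detectable for ten seconds. Monomers, dim oligomers and brief visitors get left behind, and these might couple less well. That would matter if I wanted an average for all PAR-3, but the question concerns clusters. Within the retained population, I'd look for coupling to fall steeply as diffusivity rises, and a change from 95% to 90% with overlapping intervals shows nothing like that. The selection limits whom the result describes without undermining it.

Next the cluster has to be linked between frames. At a rough flow speed of 0.1 µm/s, it moves only 10 nm during an exposure and 0.1 µm between frames, so flow should cause little blur or track loss. Occasional wrong links would mostly add scatter. A search radius tight enough to clip steps could bias drift downwards, but it is easy to set one comfortably above these distances.

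Finally, its displacement is projected onto the myosin vector. Five seconds gives roughly 0.5 µm of drift, well above localization error, while signed diffusive steps average towards zero. Errors in flow direction shorten the projection slightly: about 20 degrees costs 6%. That could account for much of the small shortfall, so I wouldn't interpret it as real slip, but it couldn't make uncoupled clusters appear to keep pace.

I'd therefore say that detectable PAR-3 clusters persisting for at least ten seconds are carried with the actomyosin cortex at nearly its full speed, with no resolved dependence on diffusivity over the range sampled. Any average slip is about 5–10%, subject to your embryo-level intervals. This doesn't establish direct binding to actomyosin or describe the untracked monomers, but the design supports that conclusion, and I'd book the microscope.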